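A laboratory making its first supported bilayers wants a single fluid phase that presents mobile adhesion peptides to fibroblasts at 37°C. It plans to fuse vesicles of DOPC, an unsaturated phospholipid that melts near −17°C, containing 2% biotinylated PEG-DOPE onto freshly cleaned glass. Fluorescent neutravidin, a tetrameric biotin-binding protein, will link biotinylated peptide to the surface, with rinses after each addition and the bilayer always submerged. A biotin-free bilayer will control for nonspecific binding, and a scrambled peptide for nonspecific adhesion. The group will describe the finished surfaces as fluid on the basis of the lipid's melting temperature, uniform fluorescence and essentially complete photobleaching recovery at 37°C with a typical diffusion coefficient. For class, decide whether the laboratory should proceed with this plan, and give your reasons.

At 37°C, DOPC is 54 degrees above its melting point, and the minor lipid has the same unsaturated tails, so I can't see the lipids gelling or separating. If anything spoils fluidity, it is more likely to be what sits on top.

Let's check the crowding. Each lipid occupies about 0.7 square nanometres, so 2% gives one biotin per 35 square nanometres, against a neutravidin footprint of roughly 25 to 30. With each protein holding two lipids, coverage could approach 40%. That is dense enough to make me wonder about jamming or a linked network. But each lipid carries only one biotin and cannot bridge two proteins, and I know neutravidin is much less prone than streptavidin to forming surface crystals. More decisively, the fluorescence is on the neutravidin itself. A stuck protein layer would recover slowly or incompletely, and the group requires essentially full recovery at a typical rate on the finished surface.

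Could that recovery come from protein exchanging with the solution instead of moving sideways? Free protein has been rinsed away, and biotin release takes many hours or longer. At around one square micrometre per second, a spot of five micrometres' radius refills over seconds to tens of seconds. Diffusion wins easily. Unfused vesicles, a plausible beginner's problem, might look uniform but would fail this same test.

Might the lipid biotins use up the sites meant for peptide? Flexible PEG tethers could occupy some extra ones, but the pockets lie on opposite faces and this arrangement normally leaves sites free. Even one peptide per ten proteins would give about a thousand per square micrometre, which is ample for integrin binding. The biotin-free and scrambled controls already cover nonspecific effects.

Fibroblasts may spread poorly because mobile ligands offer little resistance to pulling, but that would be a consequence of the very surface the group wants.

I'm confident the laboratory should proceed as planned. If the surfaces meet its stated criteria, it is entitled to call them fluid.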